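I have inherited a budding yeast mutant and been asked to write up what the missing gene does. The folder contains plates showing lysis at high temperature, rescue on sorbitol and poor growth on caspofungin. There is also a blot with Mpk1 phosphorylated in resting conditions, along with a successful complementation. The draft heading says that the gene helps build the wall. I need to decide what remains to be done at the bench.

I can't keep that heading yet, because trapped glycerol pushing against a fortified wall could explain the whole folder. I'll compare Zymolyase lysis rates with wild type, including enzyme-free controls, and assay intracellular glycerol per unit of culture density in unstressed cells. Then I'll remove both GPD1 and GPD2, since losing one may not suffice, and retest the phenotypes. Slow digestion, high glycerol and suppression would indicate glycerol homeostasis. Quick digestion, normal glycerol and no suppression would justify the heading. Until all three agree, I'll write only "constitutive cell wall stress."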